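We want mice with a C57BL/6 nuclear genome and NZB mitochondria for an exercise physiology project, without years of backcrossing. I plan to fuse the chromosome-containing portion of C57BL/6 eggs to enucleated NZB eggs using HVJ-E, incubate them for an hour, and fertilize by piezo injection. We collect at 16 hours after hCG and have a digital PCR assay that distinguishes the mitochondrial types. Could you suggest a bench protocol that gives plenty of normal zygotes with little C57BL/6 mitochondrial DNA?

The change I would make is to fertilize the NZB eggs before you reconstruct them. Spindle aspiration and fusion can trigger activation despite the use of HVJ-E, probably by admitting calcium. During your incubation, some eggs could therefore resume meiosis without sperm. A newly fused, drug-treated membrane may also withstand injection poorly. Injection followed by prompt exchange can keep normal fertilization around your usual injection rate.

Take only as many eggs as you can finish without stopping.

1. Inject a sperm into each intact NZB egg, well clear of the spindle.
2. Transfer the eggs immediately to about 2.5 µM (1.2 µg/mL) cytochalasin B for 5–10 minutes. Keep the dose low, as leftover drug can stop polar body extrusion.
3. Withdraw the NZB spindle using a pipette of 15 µm inner diameter.
4. Collect the C57BL/6 spindle with a 12 µm pipette. In a 5:3:2 mixture of 10% polyvinylpyrrolidone, serum substitute, and cytochalasin medium, push out the cytoplasm on each side in turn and swing it off without rupturing the membrane.
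5. Immediately expose half of this karyoplast to HVJ-E for 40–60 seconds. Place it beneath the NZB zona and press it to the membrane for 3–5 minutes.
6. Once it fuses, wash thoroughly and culture.

Report zygotes with two pronuclei and a second polar body as a proportion of reconstructed eggs. Your carryover is C57BL/6 mitochondrial copies divided by all mitochondrial copies. With the fine pipette and trimming, aim for roughly one percent.

The case for this order comes from a single laboratory, and other groups' experience is mixed. Test it against your original schedule in the same sessions, with matched egg ages, about 80 eggs per arm, and injection-only controls. Fix some eggs at the end of the hour's incubation and stain tubulin and DNA to see whether they have already left metaphase.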